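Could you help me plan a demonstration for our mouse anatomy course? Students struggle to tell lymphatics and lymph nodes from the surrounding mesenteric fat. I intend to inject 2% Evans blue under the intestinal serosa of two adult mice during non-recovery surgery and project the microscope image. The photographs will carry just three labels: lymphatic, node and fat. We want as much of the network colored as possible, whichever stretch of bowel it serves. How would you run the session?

The usual approach is a subserosal injection of blue dye, and its flaw is that in mice the dye spreads along the intestine, lymphatics and nodes too widely to show which node belongs to which segment. That matters when someone needs to pair a segment with its node. Your labels make no such pairing, and you want the network widely colored. Evans blue does drain into the lymphatics and nodes, so it suits your session.

1. Prepare the 2% Evans blue and load a syringe fitted with a 29G needle.
2. Anesthetize the mouse with isoflurane, and give buprenorphine at 0.1 mg/kg and carprofen at 5 mg/kg subcutaneously.
3. Once the animal is at surgical depth, shave and sterilize the abdomen and open the midline by up to 3 cm.
4. Lay the intestine and nodes on a moist cloth, fanning out the mesentery so that the class can see it. Moisten the tissue every 2–5 minutes.
5. Set the microscope to 6× and take an unstained photograph, which shows the students how well the fat hides these structures.
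6. Hold a loop gently, insert the needle horizontally with the bevel up, and inject 10 µl beneath the serosa. A small pocket shows that you are in the wall and have not entered the lumen.
7. Follow the color through the lymphatics to the nodes, pointing out each against the pale fat. Inject further loops to fill more of the network.
8. Photograph the stained mesentery, then euthanize the mouse while it is still anesthetized.

Use the 2% Evans blue in both mice as planned, and put your three labels on the frame that shows the most vessels and nodes.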